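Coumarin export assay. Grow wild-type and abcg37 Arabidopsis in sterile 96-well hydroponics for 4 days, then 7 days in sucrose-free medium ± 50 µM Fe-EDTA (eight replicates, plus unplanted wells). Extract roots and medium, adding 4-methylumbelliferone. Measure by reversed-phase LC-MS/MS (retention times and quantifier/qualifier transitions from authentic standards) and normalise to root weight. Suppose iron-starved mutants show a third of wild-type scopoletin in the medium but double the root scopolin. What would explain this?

The pattern points to a defect in export. Iron-starved abcg37 roots still make coumarins but release them poorly, so more is stored inside.

Iron deficiency induces both coumarin synthesis and ABCG37, a plasma membrane exporter. Without it, retained scopoletin is glucosylated to scopolin and held in the vacuole. Reduced synthesis would lower both pools, whereas here they move in opposite directions. The remaining third in the medium probably leaves through other transporters or by diffusion.

Could unrelated compounds have been counted as coumarins? They would have to match the standards in retention time and in both transitions, and any background from the medium would appear in the unplanted wells. To create this pattern, such compounds would also have to supply much of the signal and vary with genotype, falling in the medium while rising in the roots. That is too unlikely to affect the interpretation. Twofold and threefold differences across eight replicates, corrected for internal standard and root weight, indicate that ABCG37 is needed for most scopoletin release under iron starvation.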